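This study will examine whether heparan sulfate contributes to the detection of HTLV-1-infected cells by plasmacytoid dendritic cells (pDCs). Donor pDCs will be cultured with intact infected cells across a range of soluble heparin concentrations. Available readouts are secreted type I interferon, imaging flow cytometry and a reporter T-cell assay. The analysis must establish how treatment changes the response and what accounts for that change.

We predict that heparin will increase contacts and interferon. Inhibition would be the natural expectation for free virions, but these virions lie in a surface matrix that probably shields them, while heparin may bridge that matrix to pDCs. Evidence is limited and bridging is inferred, so effect size will come from our own titration.

Three outcomes will be analyzed separately, each within one infected line. Interferon at 20–24 hours will be compared with the same donor's untreated culture. Conjugate frequency at 4–5 hours will be calculated from verified images as conjugates / (conjugates + single pDCs + single infected cells), at a constant input ratio. Transmission will be read from reporter cells, because it may stay unchanged while sensing rises.

Supernatant and 0.4 µm transwell conditions will test contact dependence, and the envelope receptor-binding domain will serve as the inhibition control. More conjugates and more interferon, with an unchanged response to a soluble TLR7 agonist, will support an adhesion effect. If heparin also raises responses to matrix isolated without it, cell pairing cannot be the whole explanation.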